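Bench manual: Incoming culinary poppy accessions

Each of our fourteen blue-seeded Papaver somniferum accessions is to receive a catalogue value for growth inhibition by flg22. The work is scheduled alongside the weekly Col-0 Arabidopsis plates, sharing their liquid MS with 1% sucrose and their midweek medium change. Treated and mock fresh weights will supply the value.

1. Start seedlings on solid MS with vitamins and 1% sucrose for 2–5 days, at 23–25 °C with 16-hour days.

2. Prepare separate, sucrose-free liquid MS with vitamins for the poppies. The shared routine makes most responsive poppies look insensitive even while Col-0 responds.

3. Move seedlings into 24-well plates, with 500 µL per well containing 5 µM flg22 or water.

4. Skip the midweek change and wait 5–7 days. Omitting both sugar and refreshing reliably reveals inhibition, but which omission matters is unknown.

5. Weigh eight or more seedlings per treatment and repeat independently. Use each accession's own mock as its baseline, since accessions can differ in size. Responders finish roughly 25% lighter.

6. Follow up negatives with luminol on adult leaf discs or Amplex Red on seedling roots, because both detect poppy's reactive oxygen burst.

7. Catalogue only values from these conditions. Reserve "insensitive" for accessions that fail both the growth and burst tests with peptide that works on Col-0.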